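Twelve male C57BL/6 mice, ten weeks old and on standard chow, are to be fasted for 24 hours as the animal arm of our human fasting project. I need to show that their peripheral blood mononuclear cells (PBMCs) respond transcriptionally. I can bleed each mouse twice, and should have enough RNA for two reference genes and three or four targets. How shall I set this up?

The tempting shortcut is to copy the human arm's positive controls. Yet a control is only useful where its behaviour is known. Two species can undergo the same physiological change and register it in different genes, so a copied control may report a failure that never occurred.

Here I'd be copying PPARα targets. At 24 hours, mouse PBMCs can show no clear gain in Cpt1a or Slc25a20, and actually lose Plin2 expression, for reasons nobody has established. I'd end up telling the group that the cells hadn't responded.

I'll look instead for suppression of the SREBP-1 lipid synthesis pathway, which follows falling insulin. Srebf1, Insig1 and Scd1 should all decrease. Since other labs report mixed results, a few mice go first to check the directions and that fed levels leave room to measure a drop. The fed bleed will be two hours after lights-on, and the fasted bleed at that hour a week later. With β-hydroxybutyrate around 1 mM to back up the fast, I'll count a group-wide decrease in those three genes as confirmation.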